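Leaf infiltration is meant to show quickly which gene constructs make the bioplastic PHB. I read that harvesting when fluorescent reporters are brightest, at three to five days, can make good constructs seem useless. Infiltrating again and waiting until day thirteen gives measurable polymer.

Aggregation assays for α-synuclein have a similar catch. On lipid vesicles the normal protein levels off within a day, while certain variants, inexplicably, idle for a week before eventually overtaking it. In both, the front-runner sets the clock and the straggler is written off.

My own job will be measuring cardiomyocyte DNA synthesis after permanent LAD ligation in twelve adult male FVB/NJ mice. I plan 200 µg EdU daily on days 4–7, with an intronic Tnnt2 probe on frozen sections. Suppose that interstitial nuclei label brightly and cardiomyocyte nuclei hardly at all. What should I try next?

I would have timed everything by my own front-runner. The interstitial cells, like the reporters, would confirm delivery, so more EdU is a poor bet, and I might be writing off muscle cells that hadn't started. Merely keeping the mice longer wouldn't help, since each dose labels only briefly.

The analogies can't give me dates. Those are particular to this model: synthesis peaks at approximately days 12–15, and week one captures a tenth as much or less. I would give a new cohort the same intraperitoneal dose on days 12–15 and harvest on day 17. Success would mean only about 0.5% in the border and 2% in the infarct, so I should count some 5,500 and 1,300 cardiomyocyte nuclei there.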